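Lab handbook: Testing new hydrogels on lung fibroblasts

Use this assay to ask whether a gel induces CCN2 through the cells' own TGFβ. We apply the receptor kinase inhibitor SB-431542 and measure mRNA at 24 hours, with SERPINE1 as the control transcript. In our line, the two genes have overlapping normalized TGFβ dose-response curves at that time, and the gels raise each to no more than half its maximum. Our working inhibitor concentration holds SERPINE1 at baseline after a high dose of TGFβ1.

The usual practice is to confirm inhibition on a control transcript and then trust a negative result for the target. That fails when the target saturates at far lower ligand doses, since residual signaling can sustain it. Here the curves overlap and CCN2 is below its plateau, so SERPINE1 is a fair proxy and the usual practice stands.

1. Plate cells on the reference surface, the test gel, and the reference surface with TGFβ1. These provide the baseline, the test response and a positive control.
2. Give each condition either the working inhibitor concentration or matched DMSO, so that solvent effects are not mistaken for inhibition.
3. Check viability, because injured cells can lose transcripts nonspecifically.
4. Confirm that SERPINE1 induction is abolished in the TGFβ1 wells, which shows that the inhibitor worked in this run.
5. Compare CCN2 induction across independent cultures to allow for variation between runs. A decrease implicates the inhibited receptors, while a clearly preserved response supports independence from them on that gel.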